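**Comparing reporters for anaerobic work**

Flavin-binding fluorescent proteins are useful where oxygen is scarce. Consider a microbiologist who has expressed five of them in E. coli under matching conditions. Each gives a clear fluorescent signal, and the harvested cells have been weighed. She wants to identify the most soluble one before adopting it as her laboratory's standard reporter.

Most people would sonicate the cells, centrifuge them and count whatever glows in the supernatant as soluble. Yet a fluorescent protein can shine while aggregated, and sonication can scatter the aggregates, probably as particles too fine to sediment. The result shows only that the protein is extractable by sonication.

A better measure is extraction by mild detergent alone. Suspend each gram of wet cells in 4 mL of B-PER and rock for 15 minutes at room temperature. Centrifuge above 20,000 × g for 10 minutes, then resuspend the pellet in B-PER to match the supernatant's volume. Measure both within the linear range, subtract empty-vector background, and divide the supernatant signal by the sum. Higher fractions suggest greater solubility. Process mEGFP alongside, because intact cells also leave fluorescent pellets.

This advice comes from practitioners, whose findings are mixed, and it needs validating for a different family such as flavin-binding proteins. Lyse halves of the same cultures by each method and compare fractions by SDS-PAGE. When the control extracts fully either way, a reporter released only by sonication is probably aggregated.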